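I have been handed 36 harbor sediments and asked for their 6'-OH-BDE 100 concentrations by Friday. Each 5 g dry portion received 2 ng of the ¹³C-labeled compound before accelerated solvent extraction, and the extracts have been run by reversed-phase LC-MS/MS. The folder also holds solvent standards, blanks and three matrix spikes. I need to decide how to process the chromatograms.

If I integrate only the peak matching the standard, I will discard analyte and could miss real detections. This compound and its label both turn into an unidentified OH-pentaBDE that elutes slightly earlier in the same transitions. The extraction enhances that conversion, so my standards will understate it.

I need both peaks. I'll compare a spike with a standard to learn their spacing, then find the pair in every injection's labeled channel, because sediment shifts retention. I'll count only native peaks that coelute with a labeled partner and show the confirmation transition.

For everything, including standards and blanks, I'll use R = (native parent + product areas)/(labeled parent + product areas). Fitting R against the standards' native/labeled concentration ratio gives slope a and intercept b, so C = [(R − b)/a] × 2 ng/5 g.

I am assuming the two forms respond similarly, which is unverified. I'll compare the product's share between channels and flag product-only detections. My results could still be nearly twofold low, so spike and label recoveries, also from summed areas, go beside them.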